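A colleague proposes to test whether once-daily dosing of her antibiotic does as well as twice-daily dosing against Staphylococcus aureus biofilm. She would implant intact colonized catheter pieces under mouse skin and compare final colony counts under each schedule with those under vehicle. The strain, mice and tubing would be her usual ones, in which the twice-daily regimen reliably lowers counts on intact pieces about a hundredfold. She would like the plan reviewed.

The implant design is sound. Intact pieces can hide the activity of a systemic antibiotic, so a drug that seems to fail on them should be compared on pieces split lengthwise and placed lumen down before anyone dismisses it. Her drug, however, already clearly works on intact pieces in this very system. The twice-daily arm gives her a known response against which to measure the new schedule, and a pilot with split pieces would use animals needlessly. She should proceed with intact pieces and compare each schedule's log10 CFU reduction from vehicle.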